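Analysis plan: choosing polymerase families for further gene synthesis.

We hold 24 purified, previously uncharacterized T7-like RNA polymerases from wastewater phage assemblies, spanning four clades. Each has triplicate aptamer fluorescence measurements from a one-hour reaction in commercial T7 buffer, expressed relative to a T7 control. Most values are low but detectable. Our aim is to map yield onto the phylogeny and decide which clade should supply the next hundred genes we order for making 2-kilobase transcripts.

Yield will be remeasured with pH 6.5 included before any clades are compared. Some phage polymerases have a narrow optimum there, and T7 buffer can understate their output by a factor of about two to six. If relatives share that preference, the existing values could steer us away from an entire productive family. Neither more replicates nor a lower limit of pH 7.0 would remove that bias.

**Templates.** Promoters will be consensus motifs drawn from several upstream regions of each source genome, avoiding the truncation that a fixed capsid window can cause.

**Conditions.** Every enzyme, T7 included, will run at pH 6.5 and 7.5 at 37 °C. Spare wells will go to 6.0 and 8.0, with cooler incubations reserved for phages whose origin warrants them. Because Tris has little capacity in acid, we will use 40 mM MES through 6.5 and HEPES from 7.0 to 8.0. We will verify pH in complete mixes at reaction temperature and overlap the buffers at one pH.

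**Follow-up.** Low but active enzymes will receive a half-unit series from pH 6 to 9, extended whenever the maximum falls on a boundary. Promoter, temperature and magnesium adjustments will follow.

**Outcome.** Samples will be read after dilution into a shared neutral dye buffer, removing the effect of pH on the reporter. The value mapped onto the tree will be:

Score = (candidate's best signal − blank) / (T7's best signal − blank).

**Decision.** Leaders from each clade will transcribe a 2-kilobase template. The order will follow purified mass multiplied by the intact fraction on denaturing electrophoresis, because a short reporter cannot establish long-product quality. Any double-stranded RNA comparison will include pH-matched T7.

**Limits.** Evidence for acidic optima is sparse, and their frequency and mechanism are unknown. We will report every enzyme's pH response and assume no clade-wide preference.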